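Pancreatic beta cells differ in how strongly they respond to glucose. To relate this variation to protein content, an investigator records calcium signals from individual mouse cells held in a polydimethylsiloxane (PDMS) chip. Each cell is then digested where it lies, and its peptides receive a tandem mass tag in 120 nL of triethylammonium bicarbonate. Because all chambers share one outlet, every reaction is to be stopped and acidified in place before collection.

Reactions finished inside PDMS should be quenched with Tris. Hydroxylamine, the familiar choice at the bench, can give rise to bubbles and channel darkening when formic acid is added after it. The darkening suggests damage to the polymer, while the bubbles can shift a digest or cut off its path to the outlet. Although the bicarbonate looks like an obvious source of gas, changing the quencher is enough to avoid the trouble.

Tris carries a primary amine that uses up excess tag. For a 120 nL reaction, introduce 40 nL of a 200 mM stock at pH 8, making 50 mM. Allow an hour with shaking, since a third of that time may go to mixing. Then introduce 160 nL of 10% formic acid, making 5%, and collect the pooled peptides for C18 desalting.

These conditions are a workable starting point. The incompatibility has been described only qualitatively, on one platform, and any peptide loss remains unmeasured. Verify your own device by imaging a cell-free run, in which acidification should leave the chambers' appearance unchanged.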